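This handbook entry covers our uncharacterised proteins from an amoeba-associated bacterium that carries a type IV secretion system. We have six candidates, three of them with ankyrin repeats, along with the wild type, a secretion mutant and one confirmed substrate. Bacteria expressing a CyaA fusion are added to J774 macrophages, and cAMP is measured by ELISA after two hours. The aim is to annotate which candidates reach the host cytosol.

1. Make twelve fusions, placing CyaA at each end of every candidate. Leaving the usual C-terminal signal free is not enough, because some substrates move efficiently only with CyaA there. Include all three ankyrin proteins, since a shared domain does not predict the better end.
2. Use one promoter and backbone, with a stop codon only after the complete fusion, so that paired constructs are comparable.
3. Blot each fusion to exclude failed expression. A strong band does not show that it can be delivered.
4. Assay each in wild type and mutant to test secretion dependence. Include the confirmed substrate in its validated orientation to show that the assay works.
5. Set background from uninfected and CyaA-only wells, because cutoffs vary between setups.
6. Accept either orientation that repeatedly exceeds background and drops clearly in the mutant. Averaging the pair could bury it.
7. Log a lone negative as "inconclusive", because repeats share its bias. Two expressed negatives with sound controls become "translocation not detected in either orientation at two hours".
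8. Keep both results on file, because how often one orientation misses a substrate is unknown.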